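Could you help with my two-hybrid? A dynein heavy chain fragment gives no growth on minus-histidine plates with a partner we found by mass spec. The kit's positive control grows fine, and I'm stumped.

My first suspect is the dynein fragment, since heavy chain pieces often express or fold poorly. The kit control doesn't test your fusions, so start by blotting for both tags and, if possible, testing the fragment against a known partner.

1. If a fusion is missing or degraded, confirm its reading frame and redraw the boundaries around whole domains using a structure or AlphaFold. Check that you have the likely binding region too, as many partners bind the tail.

2. If both are expressed, a fusion domain may block binding. Swap bait and prey, and try attaching it at the other end.

3. The interaction may be too weak for your selection. Confirm growth on plates lacking leucine and tryptophan, assuming the usual vectors. Then spot dilutions on minus-histidine plates with adenine and 0, 1 and 3 mM 3-AT, beside empty-vector controls, for five to seven days at 30°C.

4. The association may be indirect, since mass spec recovers whole complexes. Try the partner against the intermediate, light intermediate and light chains.

If both orientations stay negative, switch to co-immunoprecipitation to confirm the association and a pull-down with purified proteins to test direct binding. Two-hybrid can miss real partners that need assembled dynein or a particular modification.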